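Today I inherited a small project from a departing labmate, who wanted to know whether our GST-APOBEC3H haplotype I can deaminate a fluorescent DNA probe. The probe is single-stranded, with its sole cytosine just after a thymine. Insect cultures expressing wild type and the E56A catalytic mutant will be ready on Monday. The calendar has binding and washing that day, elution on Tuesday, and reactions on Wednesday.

A blank on Wednesday would leave me no wiser, because elution can take this fusion from active to undetectable. I will put the washed beads directly into the reaction. They also lose activity in the fridge, so everything moves to Monday.

I need two cold washes ready, both PBS with 250 mM NaCl, and only the first containing 1% Triton X-100. Afterwards I'll add one bed volume of 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Each tube immediately receives 18 µL of remixed slurry and 2 µL of 1 µM probe, then shakes at 37°C for two hours.

Once the beads are pelleted, I'll take the supernatant through uracil DNA glycosylase, alkali and a denaturing gel. I'll believe a shorter band if it disappears with E56A and when I omit glycosylase.

The reported loss is unexplained and was never quantified. I can check it by eluting spare resin and testing equal protein, but my answer about the enzyme will come from the beads.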